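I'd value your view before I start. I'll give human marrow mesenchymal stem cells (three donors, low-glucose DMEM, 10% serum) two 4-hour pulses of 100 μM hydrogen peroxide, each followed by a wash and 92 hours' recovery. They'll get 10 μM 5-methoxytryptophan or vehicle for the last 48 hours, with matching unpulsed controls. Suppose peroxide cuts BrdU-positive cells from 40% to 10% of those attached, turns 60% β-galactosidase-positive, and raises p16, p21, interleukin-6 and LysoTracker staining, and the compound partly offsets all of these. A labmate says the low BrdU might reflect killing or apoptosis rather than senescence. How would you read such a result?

Your labmate is right that peroxide can kill some of these cells, but the timing and denominator matter. You score BrdU among attached cells nearly four days after the last pulse, by which time most acutely killed cells will have detached and been washed away. For dying cells simply to dilute 40% labelling to 10%, about three quarters of the attached population would have to be dying at that moment. That would be conspicuous, and it fits poorly with 60% β-galactosidase positivity alongside raised p16, p21, interleukin-6 and lysosomal staining. Early killing may enrich for arrested survivors, but those survivors are still arrested.

A temporary damage response could also lower BrdU and raise p21, while crowding can increase β-galactosidase staining. However, persistence after 92 hours of recovery, together with p16 and the secretory change, favours senescence. Crowding would mainly affect your faster-growing controls and shrink the difference.

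The compound's effect needs slightly more careful wording. It arrives 44 hours after the last pulse, so direct peroxide scavenging is not an explanation. It could limit the development of senescence, help less damaged cells expand, or remove some senescent cells. One or two divisions in 48 hours could shift the proportions appreciably, so these readouts would not show that individual senescent cells had resumed cycling. Your unpulsed controls will reveal any general growth stimulation.

I would read the result as peroxide-induced premature senescence that 5-methoxytryptophan partly attenuates, with apoptosis an unlikely explanation for the low BrdU. Go ahead as planned, keep cultures subconfluent, and record attached cell numbers so you can normalise interleukin-6 and spot selective loss. An endpoint annexin V or cleaved caspase-3 stain would answer your labmate cheaply, and I would expect only a small positive minority.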